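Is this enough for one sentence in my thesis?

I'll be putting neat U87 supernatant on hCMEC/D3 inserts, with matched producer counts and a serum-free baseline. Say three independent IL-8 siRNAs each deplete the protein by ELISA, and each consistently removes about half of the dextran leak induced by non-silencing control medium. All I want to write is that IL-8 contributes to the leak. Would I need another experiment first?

In your scenario the knockdown already makes a clear difference in neat supernatant, and that settles the design.

The time to worry about medium strength is when ELISA shows good depletion but the endothelial cells respond just as they do to the control. Potent tumour medium may conceal a contribution, so before calling that a negative you would compare the two media again, both neat and equally diluted, starting at 1:20. You would have no hidden effect to uncover, and a dilution series would add nothing that your sentence needs.

Your controls also cover the usual objections. Agreement among three siRNAs argues against an off-target effect, matched counts deal with differences in cell number, and the ELISA shows that the protein fell. The remaining leak is no obstacle, since you aren't claiming that IL-8 does everything.

Subtract the serum-free reading, plot each siRNA against the non-silencing control across your independent harvests, and state in the legend that the medium was undiluted. Then write that IL-8 contributes to the leak.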